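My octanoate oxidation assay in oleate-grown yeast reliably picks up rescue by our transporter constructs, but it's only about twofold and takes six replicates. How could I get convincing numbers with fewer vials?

Your best gain is probably in reducing scatter, since three cultures per construct will usually resolve a twofold effect if variation stays below about 20%. First, assay one suspension in four vials and compare that spread with your usual spread between cultures.

If cultures vary most, standardize the preculture, starting OD and induction time, then pair each construct with a same-day empty vector and analyze log rates with day as a block. If vials vary most, use one substrate mix, resuspend before every aliquot and check the seals. Wash cells twice before reading OD, because oleate droplets scatter light. Once vials agree, use one per independent transformant.

Assuming you use [1-14C]octanoate, count both CO2 and acid-soluble products, as much of the label stays soluble. Subtract a cell-free blank, and check that you're in the linear range, starting around 10 µM substrate and OD600 1 for 15, 30 and 60 minutes. Substrate depletion flattens the best rescuers first.

To see whether the window itself can widen, run a pox1Δ control once. If empty vector is well above it, residual peroxisomal oxidation is limiting you, and deleting PXA1 and PXA2, if still present, is worth trying. If the two are similar, re-extract the acid-soluble fraction to remove leftover substrate.

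If your constructs are ABCD transporters rescuing an ATP import defect, oleoyl-CoA made from oleate may compete with ATP and shrink the rescue. Provided your promoter works without oleate, compare construct and empty vector once after overnight growth on 2% ethanol without oleate or Tween 80.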